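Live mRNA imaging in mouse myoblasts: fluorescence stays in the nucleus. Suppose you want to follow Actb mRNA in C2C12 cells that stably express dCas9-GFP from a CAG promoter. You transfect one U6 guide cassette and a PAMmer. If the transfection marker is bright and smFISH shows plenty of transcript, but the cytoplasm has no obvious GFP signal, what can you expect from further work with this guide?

The spacer may still be usable. In human U2OS cells with CMV-driven dCas9-EGFP, guide dose can limit relocation, and several cassettes outperform one for abundant mRNAs. Your cells and dCas9 level differ, so treat this as a risk to test.

Place three or six tandem copies of the same cassette on one plasmid with mCherry. Compare it with one cassette, giving each version PAMmer and its own copy-matched non-targeting control. Start with 500 ng total plasmid per well of a 24-well plate, equal across conditions, and image at 24 hours. Measure the cytoplasm-to-nucleus ratio and absolute cytoplasmic intensity in mCherry-positive cells.

If guide dose is limiting, the ratio should climb with copy number and nucleoli may dim. Treat a matching rise in the control as nonspecific. If nothing moves, check delivery, PAMmer, spacer and dCas9 level. An inducible line can reduce background, but don't assume it removes the need for extra cassettes.

Keep the spacer if the tandem version exceeds its control and agrees with smFISH, and postpone any redesign until you have that comparison.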